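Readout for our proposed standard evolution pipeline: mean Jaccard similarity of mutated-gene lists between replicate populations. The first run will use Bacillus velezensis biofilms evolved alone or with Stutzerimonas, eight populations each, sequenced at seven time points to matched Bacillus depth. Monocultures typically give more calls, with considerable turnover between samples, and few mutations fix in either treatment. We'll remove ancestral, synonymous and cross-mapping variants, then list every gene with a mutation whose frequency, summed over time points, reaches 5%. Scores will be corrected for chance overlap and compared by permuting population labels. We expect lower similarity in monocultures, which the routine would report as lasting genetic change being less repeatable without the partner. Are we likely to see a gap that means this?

Let's see what could open a gap. Unequal detection could, but Bacillus depth is matched, and ancestral and cross-mapping variants are removed. Permuting whole populations is also the right test for independent replicates.

So what gets onto these lists? Gene overlap works naturally for endpoint clones or fixed mutations, where a listed gene represents a change that stayed. Here few mutations fix, and frequencies are summed. A variant seen once at 5% and then lost qualifies, as does one seen at 2% three times. Each counts as much as a sweep. And the monocultures have more calls, with considerable turnover, so their lists probably hold more of these passing variants.

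Would that alone move the score? Suppose every population in both treatments has lasting changes in the same five genes. Add five private, transient genes per coculture, and similarity is 5/15, or 0.33. Add twenty per monoculture, and it is 5/45, or 0.11. That's a threefold gap with identical repeatability of lasting change.

Perhaps the chance correction rescues it? Two random lists of 25 among roughly 4,000 genes share only about 0.16 genes, so there is almost nothing to subtract, and the swollen denominator remains. The permutation test could then correctly find a difference, but one caused by transient variants. If those instead recur in the same mutable genes, they could raise similarity, which would be just as uninformative about what lasts.

You may well see the gap, then, but it wouldn't establish that meaning. Before standardising the pipeline, I'd build the lists from mutations that persist, using a preset rule such as at least 5% in each of the last two samples, and run the same comparison. If that leaves too few genes, report that repeatability of lasting change is unresolved.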